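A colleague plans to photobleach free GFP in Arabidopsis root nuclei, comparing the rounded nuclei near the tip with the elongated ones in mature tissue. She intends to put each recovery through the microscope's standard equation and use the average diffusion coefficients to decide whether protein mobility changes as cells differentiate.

The imaging can stay, but the analysis should change. Her nuclei differ in shape, and the standard equation ignores both their boundaries and diffusion during bleaching. With EYFP in cultured feline kidney cells, it can also return different coefficients for curves that simulation explains with a shared fast D and a tiny slow fraction in one group. Roots may behave similarly. Even in animal cells, laboratories are divided over whether a slow pool is detectable, so she should assess each root zone directly.

The main revision is to simulate her bleach timing within each zone's nuclear outline. She should start with one component and inspect early and late residuals across independent batches of seedlings. Purified GFP in viscous solution must fit too, or the setup or model needs correcting.

A second component is warranted only if it erases a consistent, nucleus-specific misfit, and even then it could reflect hindrance of all the GFP. She should compare fast D and slow fraction separately in that case, and otherwise use the single simulated D.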